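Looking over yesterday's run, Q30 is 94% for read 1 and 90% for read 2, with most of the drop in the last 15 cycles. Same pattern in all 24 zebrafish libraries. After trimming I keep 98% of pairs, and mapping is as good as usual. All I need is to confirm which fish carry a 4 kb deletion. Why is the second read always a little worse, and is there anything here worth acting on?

There's nothing here to act on. A Q30 of 90% for read 2, with 98% of pairs retained and normal mapping, is a healthy result.

Read 2 is usually worse because it is sequenced last, after the clusters have been through many rounds of chemistry and imaging and then been resynthesised from the opposite strand. That leaves a weaker, noisier signal. Within each read, molecules in a cluster also drift out of step, so the final cycles suffer most.

Go ahead with genotyping. Assuming these are whole-genome or capture libraries, open the locus in IGV and check three things:

1. Compare depth inside the deletion with the flanks. Expect about half in heterozygotes and almost none in homozygotes, ignoring reads with mapping quality below 20.
2. Colour alignments by insert size and look for pairs mapping about 4 kb too far apart.
3. Turn on soft-clipped bases and look for reads clipped at the same two breakpoints.

Use a known wild type for comparison if you have one. At low coverage, or in mosaic founders, a lack of junction reads doesn't rule out a carrier. Settle any doubtful fish by PCR with two flanking primers and one inside the deletion, designed to give different band sizes for the two alleles.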